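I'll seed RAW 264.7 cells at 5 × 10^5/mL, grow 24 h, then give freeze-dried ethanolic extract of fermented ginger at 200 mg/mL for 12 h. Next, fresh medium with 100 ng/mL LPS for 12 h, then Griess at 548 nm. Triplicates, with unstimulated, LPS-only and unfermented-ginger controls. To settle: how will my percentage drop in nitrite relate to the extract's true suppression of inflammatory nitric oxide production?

Griess nitrite reflects the number of working cells multiplied by their nitric oxide output. Roughly a million healthy macrophages per millilitre might accumulate 10–30 µM nitrite after 12 hours with LPS, against a background of a few micromolar. A percentage drop measures suppression only if the treated cells remain comparably numerous and healthy.

The dose makes that very unlikely. At 200 mg/mL, the medium is 20% extract by weight per volume, roughly a thousand times the usual concentration for such assays. If gingerols and shogaols make up only 1% of the solids, they supply about 2 mg/mL, or nominally 7 mM, whereas toxicity typically begins at tens to hundreds of micromolar. Much would remain undissolved, but the oily material would keep the medium saturated. If half the extract dissolved as molecules of about 200–300 Da, it would also add roughly 300–500 mOsm to a medium of about 300 mOsm. Fermentation acids could overwhelm the buffer as well.

These injuries act within minutes to hours, so most cells would be dead or detached before LPS arrived, and the medium change would remove many of them. That change also removes most extract colour, making interference at 548 nm minor by comparison. The unfermented control would probably kill cells too, leaving both extracts at the assay floor.

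Nitrite will probably fall to near background, an apparent inhibition approaching 100% that mainly reflects cell death and says essentially nothing about true suppression. The first step is to check whether 200 µg/mL was intended. Both extracts should then be tested at roughly 10–400 µg/mL with matched vehicle, and viability measured in the same wells by ATP assay or live-cell counting. Only reductions at doses retaining about 90% viability or more should be read as suppression.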